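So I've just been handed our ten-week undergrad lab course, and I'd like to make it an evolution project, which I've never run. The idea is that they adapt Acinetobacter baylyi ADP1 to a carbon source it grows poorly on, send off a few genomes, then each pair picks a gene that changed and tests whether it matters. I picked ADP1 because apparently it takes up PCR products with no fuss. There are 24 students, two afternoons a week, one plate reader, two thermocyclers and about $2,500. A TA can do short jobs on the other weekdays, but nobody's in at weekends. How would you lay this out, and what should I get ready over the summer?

I'd evolve in weeks 1 to 4, sequence in 5 and 6 while students practice transformation, reconstruct mutations in 7 and 8, measure growth in 9 and present in 10.

Give each pair one population at 30°C, diluted 1:100 Monday, Wednesday and Friday with TA help, and frozen weekly. That gives about 80 generations. Twelve clones plus the ancestor should cost roughly $1,300.

Rebuild exact mutations, since even apparent nulls can behave unlike knockouts. For nonessential genes, use tdk/kanamycin cassette replacement with 1 kb flanks, then swap in the evolved allele's PCR product, selecting on azidothymidine and confirming by sequencing. Compare ancestor, knockout, reconstruction and evolved clone on your carbon source.

Over summer, pilot three carbon sources, choosing one that reliably regrows between transfers and improves within a month. Rehearse one allele swap, and sequence two pilot clones as backups.

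Build mutants in the ancestor, because evolved ADP1 often loses competence, and use breseq to catch its frequent IS1236 insertions.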